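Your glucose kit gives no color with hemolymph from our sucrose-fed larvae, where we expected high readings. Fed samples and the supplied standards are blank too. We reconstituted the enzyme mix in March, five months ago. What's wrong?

The reconstituted enzyme mix has most likely lost its activity. Blank standards point to the detection reaction, and these mixes typically last only one or two months once dissolved. You will probably need a fresh vial or kit.

Before using more hemolymph, run a zero and the top standard with old and fresh enzyme side by side:

- If only the fresh mix develops color, discard the old one. Store the replacement in single-use aliquots as the insert directs, usually at -20°C.
- If neither does, check that the color reagent was added, the buffer was at room temperature and the incubation matched the insert. Then try freshly made glucose to rule out the standard. If that also fails, replace the kit, since the color reagent can degrade too.

Keep the remaining samples at -80°C meanwhile, as this run says nothing about their glucose content. For the repeat, heat diluted hemolymph at 70°C for five to ten minutes to stop melanization and endogenous enzymes, spin it, and try a few dilutions.

Most sugar in larval hemolymph is trehalose, which a glucose assay won't detect, so free glucose may be modest even after sucrose feeding. To measure both, digest half of each sample with trehalase and compare it with the untreated half.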